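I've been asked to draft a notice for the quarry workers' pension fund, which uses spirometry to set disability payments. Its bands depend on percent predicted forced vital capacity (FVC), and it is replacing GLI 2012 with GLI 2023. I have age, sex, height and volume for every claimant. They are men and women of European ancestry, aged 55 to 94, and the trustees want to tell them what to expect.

I can't promise everyone a higher score. A pooled fit with one weight per group can mistake a changing ancestry mix for aging, and refitting lets it leave the old range. The cause is unconfirmed here, but at average height GLI 2023 FVC overtakes the 2012 European prediction around 78 in women and 91 in men. Older claimants will therefore lose points.

I'll compute both predictions at each person's age, sex and height, multiply their score by old prediction / new prediction, and word the notices according to who rises and who falls.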